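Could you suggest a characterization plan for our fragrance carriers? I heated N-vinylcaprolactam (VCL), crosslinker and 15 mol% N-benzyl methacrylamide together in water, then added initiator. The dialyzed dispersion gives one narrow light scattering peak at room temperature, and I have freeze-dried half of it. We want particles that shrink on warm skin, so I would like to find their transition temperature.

Most people would start with a fine temperature ramp, assuming that the faster methacrylamide forms a core and VCL coats it. That coat may never form. With pyrazole methacrylamides whose hydrophobic groups sit near the backbone, a 15 mol% batch feed can yield uniform, almost VCL-free particles that ignore temperature. Whether your benzyl monomer does this, and at what loading, needs testing.

First, record proton NMR of a weighed, dry portion in deuterated chloroform with a known amount of internal standard. Choose one with a resolved peak, since benzyl benzoate would overlap your aromatic signals. Comonomer moles, n, equal standard moles times the comonomer-to-standard ratio of integrals per proton. Neglecting crosslinker, VCL moles are v = (m − nM)/139.2, where m is sample mass in grams and M is comonomer molar mass. Compare n/(n + v) with 0.15.

Next, measure size at 20 and 50 °C. Unchanged size with missing poly(VCL) signals indicates exclusion. In that case, try adding comonomer about three minutes after initiation, or use a long-spacer methacrylate. For pyrazoles, the delay lessens enrichment and the longer monomer avoids it.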